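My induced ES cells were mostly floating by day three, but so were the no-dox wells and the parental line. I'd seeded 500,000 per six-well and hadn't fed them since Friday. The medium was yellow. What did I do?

You almost certainly overgrew and starved them. Mouse ES cells can double every 12 to 16 hours, so 500,000 can become several million over a weekend, exhausting the medium and turning it acidic until the colonies lift. Since the parental and no-dox wells did the same, there is no reason to blame dox or your construct, though this run can't tell you whether induction is also toxic.

Have a quick look for contamination before discarding the plate. Clear yellow medium with floating sheets or clumps fits overgrowth. Cloudiness that doesn't settle, or tiny rods or budding particles at high power, means microbes, in which case throw out the cultures and the opened medium.

Restart from a healthy stock or a fresh vial, giving thawed cells two passages to recover. I wouldn't rescue the survivors, because the stress encourages differentiation and could skew the next experiment. For a three-day induction, seed about 50,000 to 100,000 cells per well of a six-well plate, let them attach overnight, and then add dox. Change the medium daily, using 2 to 3 ml with fresh dox, and aim to harvest at no more than 70 to 80% confluence. On the first repeat, try 25,000, 50,000 and 100,000 side by side, since induced cells may grow more slowly than the controls.

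The easiest schedule is to seed on Monday, induce on Tuesday and harvest on Friday. If an unattended weekend is unavoidable, seed around 30,000 to 50,000 in 4 ml and feed first thing on Monday. That is better kept for maintenance than for an induction you intend to measure.

If they still lift while sparse and well fed, recoat with 0.1% gelatin for at least 20 minutes, try fresh medium and LIF, check the incubator CO2, and test for mycoplasma. If only the dox-treated transgenic wells lift next time, the induced gene is the likely cause, so lower the dose or harvest earlier.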